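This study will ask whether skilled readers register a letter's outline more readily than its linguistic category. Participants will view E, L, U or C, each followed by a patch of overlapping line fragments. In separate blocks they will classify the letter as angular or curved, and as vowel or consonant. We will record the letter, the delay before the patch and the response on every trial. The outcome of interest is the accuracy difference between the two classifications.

**Rationale.** Matching average accuracy can conceal letters that the mask hides especially well. For experienced observers viewing 1, 3, 7 and 9 under superimposed O, T and X, the straight digits draw more errors, and the judgement grouping them typically beats the one splitting them. Guessing "straight" on unseen trials probably contributes, but shape may also need less information. Bias-free sensitivity measures leave that advantage in place. For letters, this is a risk to check, and the direction could differ.

**Data.** We will add a present/absent task on the same letters, with 50% blanks. All three tasks will use seven target-to-mask onset intervals spanning chance to ceiling, initially 8 to 100 ms. About 100 trials per task per interval will take roughly three hours per reader.

**Analysis.**

1. We will tabulate each reader's hit and false-alarm rates by item, task and interval. U-shaped masking would require a different curve from the one below.
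2. We will model the probability of seeing an item as s = 1−exp(−(interval/α)^β). Each letter gets one α shared across tasks, blanks get an α for seeing absence, and β is common throughout.
3. We will fit predicted accuracy, s + (1−s)g. One guessing rate per task sets g, the probability of guessing the item's correct response. If "angular" is guessed with probability q, g is q for E and L, and 1−q for U and C.
4. We will replace the letter α values with one per task, retain the other parameters, refit and compare AICc.

**Is this certain to work?** No. The item model fits better for those digits, but that does not guarantee success with letters, and even a win cannot exclude an additional task effect.

**Decision.** If the letter model scores over 10 lower, we will conclude that the gap need not reflect different processing. Otherwise, we will report it without assigning a cause.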